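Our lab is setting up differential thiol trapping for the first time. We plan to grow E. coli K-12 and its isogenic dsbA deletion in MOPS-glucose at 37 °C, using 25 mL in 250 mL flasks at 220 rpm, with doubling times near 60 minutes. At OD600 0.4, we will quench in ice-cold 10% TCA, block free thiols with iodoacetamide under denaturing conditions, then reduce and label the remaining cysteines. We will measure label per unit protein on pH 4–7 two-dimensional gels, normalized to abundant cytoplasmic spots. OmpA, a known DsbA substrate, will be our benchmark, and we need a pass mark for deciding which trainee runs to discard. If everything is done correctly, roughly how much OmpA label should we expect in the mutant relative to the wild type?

This protocol labels cysteines that were oxidized at the quench. OmpA has one disulfide in its periplasmic domain, so the wild type should label strongly, and the tempting prediction is almost no label in the mutant.

Handling should not upset that prediction in a correct run. Cold TCA arrests thiol exchange, and denaturation exposes buried cysteines to iodoacetamide. Expressing label per unit protein allows for lower OmpA abundance in the mutant. Cytoplasmic reference spots should be largely unaffected by DsbA, although their weak labeling may add noise.

The less secure step is assuming that OmpA stays reduced without DsbA. The enzyme makes disulfide formation fast, but this assay measures the accumulated pool of a stable protein. These shallow, vigorously shaken cultures are well aerated, and a 60-minute doubling gives slower oxidation time to act. Minimal medium lacks the cystine that can oxidize proteins in rich broth, but oxygen and trace metals remain.

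For a background oxidation rate k and growth rate μ, the oxidized fraction is approximately k/(k + μ). Equivalently, it is the doubling time divided by the sum of the doubling time and oxidation half-time. An illustrative half-time of ten hours gives 60/(60 + 600) = 9%, one hour gives 60/(60 + 60) = 50%, and ten minutes gives 60/(60 + 10) = 86%. That rate has not been measured here, so a pass mark demanding a large decrease could reject correctly performed runs.

The best expectation is substantial labeling, plausibly from half to nearly the wild-type level, with low confidence in the exact range. The mutant ratio should therefore not determine which runs are discarded.

Instead, grade each run on a portion of wild-type extract that is fully reduced, freed of reductant by TCA precipitation, and then blocked and processed alongside the normal sample. A reasonable provisional pass is strong OmpA labeling in the normal sample and less than about a tenth as much in this control.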